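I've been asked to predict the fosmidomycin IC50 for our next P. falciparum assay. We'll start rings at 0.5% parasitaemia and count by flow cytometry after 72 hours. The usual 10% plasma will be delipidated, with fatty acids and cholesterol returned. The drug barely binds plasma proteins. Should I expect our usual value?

I'm blocking one source of a product and scoring only growth. Any substitute source would hide part of the damage. It reminds me of removing a methyl group from DNA: a protein that uses it can bind almost as tightly, probably by rearranging to gain energy elsewhere.

My parasite's substitute for isoprenoid synthesis is prenol salvage. Our usual IC50 already includes that help, so it would be too high a forecast, regardless of protein binding.

Even 10% plasma carries enough protective lipid, probably geranylgeraniol, for its removal to lower the IC50 around threefold. That size rests on thin evidence, so I'll centre on a third, cover sixteenfold either side and pair the media by donor. I won't call the result salvage-free, since neither delipidated plasma nor lipid-rich albumin achieves that.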